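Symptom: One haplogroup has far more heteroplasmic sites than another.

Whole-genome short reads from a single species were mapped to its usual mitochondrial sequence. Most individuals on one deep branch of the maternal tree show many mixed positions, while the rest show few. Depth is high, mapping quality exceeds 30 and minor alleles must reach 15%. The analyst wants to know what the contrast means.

Action: Check which branch the reference belongs to. The more distant haplogroup can collect false mixed calls despite all those safeguards. Choose a complete, reliable reference near each haplogroup's root, and map all samples to each separately with unchanged settings. If each group scores higher on the other's reference, suspect mapping bias. Count, filter and compare using only each sample's own-haplogroup alignment. The effect's size is poorly established across pipelines, so judge it from this swap. A contrast that disappears was probably artificial, though the remaining calls still need validation.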